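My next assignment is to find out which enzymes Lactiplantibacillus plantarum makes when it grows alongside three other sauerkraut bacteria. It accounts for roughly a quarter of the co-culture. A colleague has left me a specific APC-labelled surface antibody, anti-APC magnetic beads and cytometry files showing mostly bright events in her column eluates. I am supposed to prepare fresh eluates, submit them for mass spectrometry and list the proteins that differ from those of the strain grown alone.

I should digest the bead-bound cells with 0.25% trypsin-EDTA for 15 minutes at 37 °C before they reach the column. Otherwise, species adhering to L. plantarum could be captured too, and peptides shared between their enzymes and the target's could look like a response to co-culture. Those bright events don't settle the matter, because a mixed clump is bright as well. Extra rinses would leave it intact.

My order will be antibody, beads, a wash with thorough removal of serum, about 500 µL of trypsin, and then the column. Label and capture can survive this, although the evidence covers just one strain and antibody. I'll first process a split sample with and without enzyme, check both fractions by cytometry, and plate and sequence the eluates. Poorer recovery would call for a shorter incubation.

Trypsin probably trims surface proteins too, and its effect on proteomics hasn't been measured. I'll wash the isolated cells in protein-free buffer and put the pure culture through identical handling, so that I don't mistake trimming for biology.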